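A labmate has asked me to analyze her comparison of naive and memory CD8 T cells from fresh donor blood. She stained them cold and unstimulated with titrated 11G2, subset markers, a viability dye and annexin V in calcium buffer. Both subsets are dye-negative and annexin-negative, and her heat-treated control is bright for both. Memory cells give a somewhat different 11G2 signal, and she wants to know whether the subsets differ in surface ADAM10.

I first need to decide whether fluorescence is a fair stand-in for amount. This clone becomes unreliable when one population exposes phosphatidylserine, as in apoptosis and possibly after activation, because the lipid is thought to draw its epitope toward the membrane. Here neither subset binds annexin V, and the bright control shows that the reagent worked. That concern does not apply, so I can use 11G2 in the normal way.

I will check compensation, gate viable single CD8 cells, and apply consistent naive and memory gates to every donor. For each subset, I will take the median ADAM10 fluorescence and subtract its own background, since autofluorescence can differ between them. Dividing the corrected memory value by the corrected naive value gives one ratio per donor.

Donors are my replicates, so I will summarize the log ratios with a confidence interval and convert back to a fold difference. If the shift is consistent, I will tell her that it supports a difference in surface ADAM10 per cell.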